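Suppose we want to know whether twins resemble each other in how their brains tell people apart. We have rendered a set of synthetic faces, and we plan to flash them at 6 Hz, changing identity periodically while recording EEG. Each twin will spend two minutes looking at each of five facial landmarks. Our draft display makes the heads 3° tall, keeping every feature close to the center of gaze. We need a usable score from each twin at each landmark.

How many complete sets of detectable responses will we get? Take the chance of significance in one condition, p, and raise it to the number of conditions. For faces this small, p is around 0.6, and its fifth power is about 8%. That estimate is conservative, but realistically you should still expect only one person in seven.

You might have thought that packing everything near the fovea would make gaze irrelevant. Unfortunately, it pushes the identity signal down toward the noise, with no clear sign that fixation differences vanish. Two twins could then pass at different landmarks purely by chance.

So render the faces at least 6.7° tall. Now p approaches 0.9, and roughly two thirds of people should pass everywhere. Going much larger buys little, since detection has reached its plateau. If you can afford only one landmark, choose a spot just below the nasion, remembering that its benefit is tentative.

Synthetic faces may behave differently from photographs, so pilot yours. Count individuals whose identity response exceeds z = 1.64 against neighboring frequencies, and repeat recordings before believing any preference. Don't let a handsome 6 Hz peak reassure you, because tiny faces produce that too.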